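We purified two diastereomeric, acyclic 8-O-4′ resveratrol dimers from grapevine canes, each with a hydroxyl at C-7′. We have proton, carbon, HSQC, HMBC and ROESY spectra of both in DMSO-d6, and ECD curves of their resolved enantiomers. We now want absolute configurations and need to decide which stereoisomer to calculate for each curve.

Each calculation needs the right relative configuration, so consider how the NMR evidence arises. If the C-7′–C-8′ bond rotates quickly, J(observed) = Σ pᵢJᵢ, where pᵢ is a conformer's population and Jᵢ its coupling. The familiar 7–9 Hz for threo and 3–4 Hz for erythro therefore require different conformational preferences. In DMSO-d6, both dimers give a little over 6 Hz, and ROE cannot separate them either. Averaging is the likely, though unproven, explanation.

Carbon shifts also average, but retain an empirical difference. Locate C-7′ and C-8′ by HSQC and HMBC under identical conditions. For each carbon, calculate Δδ = δ(A) − δ(B). If both differences are positive, typically by 0.5–1 ppm, A is provisionally threo. If both are negative, B is.

Next, measure the H-8′ doublets in acetone-d6, expecting about 7 Hz for threo and just under 6 Hz for erythro. If the criteria agree, calculate ECD for the assigned diastereomers, remembering that this rests on NMR precedent without crystallographic confirmation. Otherwise, calculate both possibilities and keep the absolute configurations tentative.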